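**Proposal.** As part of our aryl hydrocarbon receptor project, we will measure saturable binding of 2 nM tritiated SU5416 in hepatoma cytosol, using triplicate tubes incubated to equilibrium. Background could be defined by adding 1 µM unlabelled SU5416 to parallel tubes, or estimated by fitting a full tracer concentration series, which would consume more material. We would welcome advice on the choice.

**Review.** The first option relies on an excess of one compound to suppress another. That reliance can fail when the two differ in potency or in how they act on the target. In hepatoma reporter assays, SU5416 can stay active through this receptor despite a hundredfold excess of the antagonist CH223191. The cause is unknown and reports conflict, so anyone using that pair should check it.

Such a mismatch requires two different ligands, however, and your competitor is the tracer's own unlabelled form. Both have the same sites and affinity, so the excess will displace nearly all tracer from high-affinity sites. Take the first option. Add labelled and unlabelled compound together, keep the solvent equal, and subtract those tubes' counts from total binding.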